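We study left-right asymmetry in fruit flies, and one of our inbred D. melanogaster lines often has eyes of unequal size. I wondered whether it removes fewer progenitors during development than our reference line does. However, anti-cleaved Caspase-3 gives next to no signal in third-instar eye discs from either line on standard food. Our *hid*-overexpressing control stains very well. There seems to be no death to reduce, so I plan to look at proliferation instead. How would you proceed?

Two dark samples and a bright control can result when an antibody detects forced death well but picks up little of the death in normal development. Anti-cleaved Caspase-3 can behave this way in eye discs. Your *hid* control therefore cannot tell you whether a difference between the lines would have been visible, and further dissections with that marker will not settle it.

Before changing direction, try an antibody against the cleaved fly caspase Dcp-1. It may show apoptotic progenitors in a band just ahead of the morphogenetic furrow. This rests on little evidence, and the band does not appear in every lab, for reasons nobody knows. Check your reference line first.

1. Divide sibling discs between anti-cleaved Dcp-1 (Cell Signaling, Asp216), beginning at 1:200, and your current stain. Run them side by side in separate wells, as both antibodies are raised in rabbit. Include your positive control with each.
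2. Counterstain with phalloidin to place the furrow, acquire confocal stacks and examine the tissue directly anterior to it.
3. Draw around the anterior eye field on each maximum projection. Including the whole disc would water down a local difference.
4. Set a threshold that picks out labeled cells. Use that threshold and the same acquisition settings for both lines.
5. For every disc, divide Dcp-1-positive pixels in the field by the field's total pixels. Compare the lines on this index, remembering that it reflects area and gives no rate.
6. If signal appears, knock down *reaper*, *hid* and *grim* together using *optix*-GAL4. An index that drops close to zero supports specificity.

Give the marker, the site of labeling and the index when you write it up. Should both antibodies show almost nothing, the staining has not necessarily failed. Say that little apoptosis was detectable with either in your conditions, and treat your hypothesis as unresolved.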